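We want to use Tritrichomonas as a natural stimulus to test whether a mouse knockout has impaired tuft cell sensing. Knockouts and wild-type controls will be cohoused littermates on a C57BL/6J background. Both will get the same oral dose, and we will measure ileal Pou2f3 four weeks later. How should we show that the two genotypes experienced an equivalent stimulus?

Most people would ask about different starting microbiota, which cohoused littermates largely address. The harder problem is that your stimulus is alive and settles at its own level inside the host. Neither what goes in nor what comes out necessarily reveals that level, so a host that supports fewer organisms can pass for one that senses them badly.

If your knockout holds fewer protists in its cecum, equal inocula and equal stool counts could lead you to publish a sensing defect that it doesn't have.

I can't say whether your gene does this. But during co-infection with Entamoeba muris, cecal Tritrichomonas can drop with no matching change in feces, possibly because feces under-sample the mucus. Ileal tuft transcripts correlate with cecal burden, so measure that before proposing altered host signalling or protist metabolism.

At the endpoint, take about 150 mg of cecal contents from each animal for ribosomal DNA qPCR. Avoid relying on ileal contents, which give erratic results, or cecal succinate, which can be high despite a reduced response. Fit Pou2f3 against cecal copies, genotype and sex. A sensing defect should leave knockouts below their littermates at comparable cecal burdens.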